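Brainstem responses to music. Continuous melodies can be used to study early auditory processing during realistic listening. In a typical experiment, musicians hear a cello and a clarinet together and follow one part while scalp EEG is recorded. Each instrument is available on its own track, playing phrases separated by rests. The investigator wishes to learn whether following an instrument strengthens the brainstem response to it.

The conventional analysis deconvolves the entire EEG against each part and compares early peaks, but it can mistake cortical activity for a brainstem effect. In speech, gaps of only 500 ms evoke attention-dependent cortical offset and onset responses. Deconvolution turns these into a slow shift that starts before zero lag and passes beneath wave V. Rests may do likewise, although the evidence is limited and comes from speech.

Begin by presenting each excerpt with every part once attended and once ignored, in counterbalanced order. Balancing instruments alone leaves differences between melodies uncontrolled.

Next, average unmasked 1–20 Hz EEG around rests of different lengths to identify those that evoke responses. In the broadband, causally filtered EEG, substitute zeros wherever either instrument has such a rest, even if the other plays on. Preserve timing and derive both responses from this one masked signal. Record the proportion zeroed, since extensive masking can reduce amplitude.

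Finally, inspect long negative lags with and without masking. Peak heights are comparable only when the baselines coincide.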